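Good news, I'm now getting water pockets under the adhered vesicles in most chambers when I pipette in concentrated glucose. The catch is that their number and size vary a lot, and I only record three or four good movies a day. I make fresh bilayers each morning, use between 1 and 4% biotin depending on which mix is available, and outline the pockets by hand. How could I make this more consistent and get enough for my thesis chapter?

I'd fix the biotin content and the way you deliver the glucose first. Crowded bonds are thought to slow solute and water movement in the gap, so expect small, closely spaced pockets near the edge at 4% and larger, more widespread ones at 1%. The size and speed of the osmotic step set how much water gets trapped, and both probably vary at present.

- Choose one composition, say 1 mol% biotin for pockets that are easier to outline, and aliquot enough lipid mix for the chapter into glass vials under argon at −20 °C. Keep the linker concentration, any spacer, rinsing and adhesion time constant too.
- Replace the concentrated shot with a larger, milder addition, because dense glucose sinks and reaches each vesicle differently. For example, adding 100 µL at 450 mOsm to 100 µL at 300 gives a 25% step. Try 10, 25 and 50%, expecting few pockets at 10%, then adopt the smallest that reliably makes them. Measure the osmolarities and keep chambers covered.
- Prepare six to eight small wells each morning and shock each once. Check the bilayer first, so you skip patchy ones, and choose fields with several similarly sized vesicles. With focus lock on, record 30 seconds of baseline and about five minutes at one frame per second.
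- Automate the outlining in Fiji by masking the contact, smoothing lightly, thresholding relative to baseline and running Analyze Particles. If your linker is fluorescent, use that channel, since pockets push even crowded bonds aside and appear as dark holes. Validate this against your hand outlines, and try ilastik if contrast is poor. Report pockets per contact area, diameter, distance from the edge and area fraction at a fixed time after the shock.

If results still scatter, add a little soluble dye to the glucose. Uneven arrival points to mixing, and a flow chamber with a syringe pump is then worth the setup. If arrival is even, plot pocket number against vesicle size and initial contact brightness, since some variation will be real.

A reasonable target is 20 to 30 vesicles per condition across at least three independent preparations. Run three shock strengths at one biotin level, then 1, 2 and 4% at one strength. Your existing movies, sorted by mix, make useful pilot data and a quick check on how much scatter comes from biotin.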